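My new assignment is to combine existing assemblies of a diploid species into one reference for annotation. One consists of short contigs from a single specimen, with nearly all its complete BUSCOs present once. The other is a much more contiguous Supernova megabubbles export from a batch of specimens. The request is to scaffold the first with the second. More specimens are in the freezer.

The word "megabubbles" stops me, because it means both haplotypes share one file. Even as a guide, that file can pass on its redundancy, leaving many or most complete BUSCOs spuriously doubled. Re-exporting the batch is unproven, so I will request linked reads from one specimen and select one pseudohap2 file. Before trusting it, I must check for duplicated BUSCOs, halved coverage, and length exceeding that specimen's k-mer estimate. Evidence of leftover alleles means running Purge Haplotigs and checking again. Only then will I scaffold and rerun BUSCO.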